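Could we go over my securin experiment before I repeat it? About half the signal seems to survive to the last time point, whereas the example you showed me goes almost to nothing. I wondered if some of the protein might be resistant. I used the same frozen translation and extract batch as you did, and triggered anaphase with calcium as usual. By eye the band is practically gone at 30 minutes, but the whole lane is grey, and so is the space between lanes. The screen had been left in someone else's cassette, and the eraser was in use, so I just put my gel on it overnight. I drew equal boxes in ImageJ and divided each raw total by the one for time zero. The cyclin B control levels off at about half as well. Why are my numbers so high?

Your numbers are almost certainly high because they include background, and the securin probably degraded normally. A raw total counts the grey as well as the band, so an empty box never reads zero. If the band contributes 100 units and the background another 100, complete destruction takes you from 200 to 100, which looks like half surviving. Cyclin B levelling off at the same value fits this, and a band that vanishes by eye argues against a resistant pool.

The grey probably came from the unerased screen. It extends between the lanes, and screens accumulate signal from ambient radiation as well as keeping some of their previous exposure.

You can probably rescue this without repeating the reaction. Open the original scan file, and measure an identical box just above or below the band in each lane, avoiding any other bands. Subtract that from the band's total, then divide by the corrected time zero value. Both proteins should now fall close to zero, and small negative values at late times are just noise. If your scanner writes .gel files, check whether they need linearising first, since square-root encoding also makes weak signals look too strong.

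For a cleaner image, or if the background is patchy or shows ghost bands, erase the screen for 10 to 15 minutes and expose the same dried gel again. Sulphur-35 has a half-life of 87 days, so you will have lost very little. If the eraser is busy, a bright white light box works with a longer erase. Scan the blank screen first, and if signal persists after erasing, have it checked for contamination and borrow another.

I'd only repeat the experiment as troubleshooting if a real band remains after all that. If both proteins persist, suspect incomplete release and use fresh calcium with thorough mixing. Otherwise, count this as your first replicate, and erase the screen just before each exposure.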